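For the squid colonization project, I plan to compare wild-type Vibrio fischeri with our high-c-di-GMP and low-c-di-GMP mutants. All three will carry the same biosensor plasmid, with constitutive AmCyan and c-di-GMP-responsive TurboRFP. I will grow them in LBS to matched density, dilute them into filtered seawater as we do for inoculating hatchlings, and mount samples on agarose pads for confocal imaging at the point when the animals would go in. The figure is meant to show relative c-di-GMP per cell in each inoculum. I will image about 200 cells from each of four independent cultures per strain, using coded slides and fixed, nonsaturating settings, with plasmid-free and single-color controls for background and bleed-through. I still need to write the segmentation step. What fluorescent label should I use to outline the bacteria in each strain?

Whatever draws the outline also decides which cells enter your figure, so it should be independent of c-di-GMP. That excludes TurboRFP, alone or merged with cyan, because you would tend to lose dim cells in the low mutant and draw larger masks in the high one.

AmCyan is the natural choice, provided it actually shows the cells in all three strains. Calling it constitutive describes the promoter, and does not guarantee equal brightness. Your mutants may differ in growth or plasmid copy number, and heavy TurboRFP production could reduce the cyan signal in the high strain. Moderate dimming would do little harm to segmentation, but if the reddest cells dropped below detection, you would underestimate that strain without seeing anything wrong in the masks. Coded slides and four cultures would not catch this, because the same cells would be missed every time.

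Several other worries are already covered. Your single-color controls will measure bleed-through, and fixed, nonsaturating settings keep intensities comparable. I would not expect a short stay in seawater to remove a stable fluorescent protein made in LBS. The high mutant may clump, but touching cells would be troublesome with most labels.

An added dye offers little in return for its complications. A red membrane stain such as FM 4-64 risks contaminating the TurboRFP measurement, while a DNA stain follows the nucleoid more than the cell edge. Staining could also vary with the extra polysaccharide around the high mutant, and any washing takes the sample further from the inoculum the squid would meet.

So use AmCyan for all three strains, with the same segmentation rule, and measure TurboRFP within those masks. Collect a transmitted-light image alongside each field, and on the first culture of each strain, overlay the masks to confirm that they capture nearly all visible cells, especially the brightest red ones. You will need that image anyway to locate your plasmid-free controls, which have no AmCyan. I am fairly confident that no extra label will be necessary.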